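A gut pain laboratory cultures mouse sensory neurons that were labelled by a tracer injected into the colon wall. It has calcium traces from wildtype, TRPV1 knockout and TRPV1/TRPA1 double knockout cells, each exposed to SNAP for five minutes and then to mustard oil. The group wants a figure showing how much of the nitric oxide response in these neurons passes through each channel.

Subtracting knockout from wildtype could credit TRPV1 with nearly the whole response, including the part that TRPA1 carries. A simple model shows why.

1. Define the response. Place the threshold at the first trough beyond the background peak of the fold-change histogram. Separate onsets at about one minute, checking your latencies, and consider the slow group.

2. Write the wildtype responding fraction as W = b + a, where b is the double knockout background and a is the channel-dependent part.

3. Let d be the share of a that needs TRPV1 activity during the stimulus. Acute blockade leaves B = b + a(1 − d).

4. Deletion also removes any longer-term support for TRPA1. If a fraction s of the remainder survives, the knockout gives K = b + a(1 − d)s.

5. The hasty estimate is therefore (W − K)/(W − b) = 1 − (1 − d)s. It recovers d when s = 1. With SNAP, s can approach zero, driving the estimate toward 100% even when blockade spares most slow responses. Concentrated mustard oil can still work in such cells, so it does not establish s = 1.

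6. Separating d from s requires B, making this the crucial measurement. Give wildtype cells 1 µM BCTC from three minutes before SNAP, and confirm that fast responses disappear. Then d = (W − B)/(W − b) and s = (K − b)/(B − b), provided B clearly exceeds background. Confirm that TRPA1 carries the slow responses with 100 µM AP-18.

7. If s is small, attempt recovery with 100 µM forskolin and 50 µM m-3M3FBS for ten minutes. Treated TRPV1 knockouts should exceed untreated ones, while treated double knockouts stay near b and respond to ATP.

Plot acute dependence and lost support separately. The mechanism is unproven, the evidence is narrow and laboratories differ, so pilot each agonist in your colonic neurons. Weak agonists such as lidocaine and hemin leave many knockout responders. Compare amplitudes too, because a diminished response can still cross the threshold.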